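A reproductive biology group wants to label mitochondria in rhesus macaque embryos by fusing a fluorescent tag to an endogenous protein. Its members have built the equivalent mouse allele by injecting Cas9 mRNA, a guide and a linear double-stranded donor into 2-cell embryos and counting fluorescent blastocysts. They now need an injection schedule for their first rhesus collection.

Schedule the injection for the zygote, once two pronuclei appear. The mouse 2-cell advantage does not carry over to cynomolgus macaques, where knock-in drops sharply at two cells and further at four, although genome activation is then nearer. To raise the yield, co-inject CasRx mRNA (100 ng/µl) and three or four guides against POLQ transcripts (50 ng/µl each), which temporarily suppresses competing end joining. The stage evidence is narrow and its extension to rhesus is an assumption, so check any later schedule against zygotes from the same collection.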